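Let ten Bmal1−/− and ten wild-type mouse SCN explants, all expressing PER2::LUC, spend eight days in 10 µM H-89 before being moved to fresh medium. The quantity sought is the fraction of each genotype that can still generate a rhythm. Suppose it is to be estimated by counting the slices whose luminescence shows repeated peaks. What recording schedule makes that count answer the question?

At any stopping time, flat slices = slices that have lost their rhythm + slices yet to restart. The count answers the question only when the last term is small. For wild types, one washout achieves this, because they recover immediately. Bmal1−/− explants usually restart only after a second, so an early count overstates their loss. That lag is known qualitatively, leaving no measured rate to correct by. The term must therefore be reduced at the bench. Transfer flat mutants into fresh drug-free medium again, trying a gap of three to seven days, and count after another week of recording.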